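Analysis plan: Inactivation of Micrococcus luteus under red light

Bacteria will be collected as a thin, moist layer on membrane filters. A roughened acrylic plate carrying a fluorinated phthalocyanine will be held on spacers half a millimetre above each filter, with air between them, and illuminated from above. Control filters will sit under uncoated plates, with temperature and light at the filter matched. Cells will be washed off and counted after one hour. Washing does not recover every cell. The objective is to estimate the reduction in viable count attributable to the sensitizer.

Choice of baseline. An uncoated control can overstate the background when bacteria are in contact with the support. A fluorinated coating may prevent most of the adhesion that occurs on bare rough plastic, and subtraction then understates killing. In this apparatus, an air gap separates the bacteria from both kinds of plate. They touch only the filter, which is identical in both groups. The uncoated control therefore represents the background, and we will subtract it as usual.

Calculation. We will perform at least three independent runs, each with a treated and a control filter from the same suspension, washed in the same way. For each filter, we will calculate L = log10(count loaded / count recovered). The effect in each run will be L(coated plate) − L(uncoated plate). This allows for drying, direct light damage and incomplete recovery, assuming that these act independently of the sensitizer.

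Reporting. We will give the mean paired difference with its 95% confidence interval and list the control loss separately.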